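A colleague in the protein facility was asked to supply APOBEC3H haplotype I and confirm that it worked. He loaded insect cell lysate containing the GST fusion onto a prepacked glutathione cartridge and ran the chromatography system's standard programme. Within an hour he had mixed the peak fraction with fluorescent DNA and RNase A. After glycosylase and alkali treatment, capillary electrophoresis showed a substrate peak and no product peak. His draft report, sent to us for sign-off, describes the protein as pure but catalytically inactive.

Repeat the capture on loose glutathione beads and run the reaction directly on them, withholding the word "inactive" until that is done. The automated programme elutes the protein, a step that can strip this fusion of all detectable activity. A cartridge and a capillary detector offer no protection against that. Working quickly and adding RNase do not settle the matter either, because the mechanism is unknown.

Have the substrate ready before lysing the cells, as activity on beads also falls during storage at 4°C. Start from these conditions:

1. Bind the fusion to the beads in a tube. Wash with cold PBS plus 250 mM NaCl and 1% Triton X-100, then wash again with the Triton left out.
2. Add one bead volume of 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT to give a 50% slurry. Add no glutathione.
3. Straight away, measure out 18 µL per reaction with a wide-bore tip, mixing before each draw.
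4. Supply 2 µL of 1 µM labelled oligonucleotide bearing a lone cytosine after a thymine.
5. Shake at 37°C for two hours so that nothing settles.
6. Centrifuge, and treat the bead-free liquid with uracil DNA glycosylase and then alkali. Clean it up for denaturing capillary separation as before, or use a denaturing gel.
7. Divide the baseline-corrected product signal by the sum of product and remaining substrate.

Include E56A mutant beads and a sample without glycosylase, neither of which should give product. A uracil-bearing oligonucleotide taken through the bead incubation will show whether DNA is recovered and cut. If the product peak is small, try additional or fresher beads, with RNase A tested alongside.

Support for the elution effect is limited to an unquantified observation with this construct, so he should compare matched amounts of bound and eluted protein from the new batch. If the requester needs soluble enzyme, for kinetics for example, Strep-tagged haplotype I from human cells can stay active after desthiobiotin elution.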